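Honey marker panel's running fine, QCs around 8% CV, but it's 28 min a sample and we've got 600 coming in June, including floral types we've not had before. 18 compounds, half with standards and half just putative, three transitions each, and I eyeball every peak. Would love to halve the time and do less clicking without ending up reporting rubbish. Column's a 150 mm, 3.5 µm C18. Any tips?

Halving it is realistic. I'd use a shorter column, scheduled MRM and review of flagged peaks only.

1. Try a 100 × 2.1 mm, 2.7 µm core-shell C18 of similar chemistry at 0.4 to 0.5 mL/min, scaling the gradient and injection volume for about 13 minutes total. If pressure allows, 1.8 µm resolves close isomers better. To keep your column, trim empty gradient time and raise the flow, for a smaller saving.
2. Schedule 60 second windows, aiming for 12 points per peak. Keep all three transitions for the putatives, and track their new retention times with a well-characterised honey.
3. Run 20 to 30 honeys by both methods, looking for merged isomers and changed suppression.
4. Have Skyline or your vendor software flag retention shifts over 0.1 min, ion ratios off by over 30%, and peaks near the quantitation limit. Check these rules against a batch you've already reviewed, then inspect only flags and a random 5 to 10%.
5. For each new floral type, review the first few fully, check spike recovery and run one on the long method, since unfamiliar interferences are your biggest risk.

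Inject a pooled QC every ten samples, divert the early sugars to waste, and report putatives as relative responses. Keep the 28 minute method for anything doubtful.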